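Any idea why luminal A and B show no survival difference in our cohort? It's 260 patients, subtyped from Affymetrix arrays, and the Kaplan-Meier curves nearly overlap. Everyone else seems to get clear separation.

My first bet is too few events. You may have about 150 luminal patients and only 20 to 30 events, whereas detecting a hazard ratio of 2 with 80% power takes about 65, even with equal groups. Fit a Cox model and look at the confidence interval. If it includes both 1 and 2, your result is inconclusive and compatible with the literature.

Check the endpoint too. Overall survival dilutes the difference with unrelated deaths, so use distant relapse or breast cancer-specific survival, ideally with at least five years of follow-up.

Next I'd suspect the calls. Median centring a mostly ER-positive cohort distorts PAM50 assignments, so recentre on an ER-balanced subset or cross-check with AIMS. Try several subsets, since tumours nearly tied between centroids can flip. If they do, recentre each gene on the unweighted average of its subtype means across the whole cohort and reclassify, which steadies calls but may not separate the curves. Luminal B should have clearly higher MKI67 and UBE2C expression and higher histological grade. If it doesn't, check probe mapping and whether subtype follows scan date.

Treatment can also narrow the gap if luminal B patients received more chemotherapy, so adjust for that, age and nodal status as events allow. If even nodal status and size predict nothing, check the sample matching and censoring codes.

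Your best fallback is to model proliferation score continuously within the luminals, which has more power than splitting them. Running your code on a public Affymetrix cohort such as GSE2034 will help distinguish a pipeline problem from a cohort limitation.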